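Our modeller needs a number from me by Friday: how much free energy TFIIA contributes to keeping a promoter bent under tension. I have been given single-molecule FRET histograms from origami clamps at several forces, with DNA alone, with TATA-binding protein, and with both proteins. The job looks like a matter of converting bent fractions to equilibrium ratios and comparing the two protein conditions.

The number is ΔΔG = −kT ln(K_both/K_TBP), where K = A_bent/A_unbent. It is most vulnerable wherever the bent area is small. Protein plus origami can add mid-FRET events unrelated to bending, invisible in my DNA-only runs. Counting those as bent would prop up a rarely bent condition and could hide much of the stabilisation.

What the folder lacks is the labelled promoter off the origami. I will measure it alone and with each protein mixture, matching buffer, concentrations and burst filters, to locate the real peaks. I will add a cut-spring clamp too.

If extra density occurs only on protein-containing origami and persists across forces, mixtures and available promoters, I will give it one fixed Gaussian area, estimated where normalised histograms separate best, and exclude it from K. If it shows on the duplex or responds to TFIIA or force, I must leave it free and investigate.

After checking residuals, I will send ΔΔG as a range over plausible fixed areas, noting that the exclusion rests on controls and has no known mechanism behind it.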